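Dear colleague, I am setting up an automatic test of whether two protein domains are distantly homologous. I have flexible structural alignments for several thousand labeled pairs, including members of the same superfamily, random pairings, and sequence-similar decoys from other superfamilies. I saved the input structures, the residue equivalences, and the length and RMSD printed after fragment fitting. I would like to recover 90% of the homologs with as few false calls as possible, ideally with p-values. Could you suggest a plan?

The most valuable change is to replace the printed RMSD. Let the aligner decide which residues correspond, then measure how well they agree under a single rigid superposition. Fitting fragments one by one forgives distortion in homologs, but it also greatly improves decoys, whose short fragments often look alike despite being arranged differently. The classes therefore overlap more, even if the aligner restricts bends and charges for them.

Here is how I would proceed.

1. Collect each alignment's N equivalences, preferably before any final extension under a rigid distance cutoff, which would alter both of your features.
2. Ignore the fragment transformations and take the matched Cα atoms from your saved input structures.
3. Move each matched set's centroid to the origin, and call the resulting column vectors aᵢ and bᵢ.
4. Compute the singular value decomposition Σ bᵢaᵢᵀ = USVᵀ, followed by R = V diag(1, 1, det(VUᵀ)) Uᵀ.
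5. Record √(Σ‖aᵢ − Rbᵢ‖²/N) as the new RMSD. Switch off automatic outlier removal, which would erase useful disagreement. Confirm that the new values are generally above the bent ones for identical residues.
6. Define s = RMSD − mN. For each trial m, find the threshold below which 90% of training homologs fall, and keep the combination that rejects the most negatives.
7. Estimate the mean μ and standard deviation σ of s among random unrelated pairs. If their distribution is adequately normal, report p = Φ((s − μ)/σ), where Φ is the standard normal cumulative distribution.
8. On superfamilies withheld from training, compare true negative rates for the old and new RMSD at matched sensitivity. The size of the advantage is not well documented, so this check matters. Tabulate your sequence-similar decoys separately, because random pairings are easier.

Finally, review rejected homologs for large hinge motions, and consider scoring the domains on either side separately. Do not assume that this test can also exclude unrelated proteins that share a fold.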